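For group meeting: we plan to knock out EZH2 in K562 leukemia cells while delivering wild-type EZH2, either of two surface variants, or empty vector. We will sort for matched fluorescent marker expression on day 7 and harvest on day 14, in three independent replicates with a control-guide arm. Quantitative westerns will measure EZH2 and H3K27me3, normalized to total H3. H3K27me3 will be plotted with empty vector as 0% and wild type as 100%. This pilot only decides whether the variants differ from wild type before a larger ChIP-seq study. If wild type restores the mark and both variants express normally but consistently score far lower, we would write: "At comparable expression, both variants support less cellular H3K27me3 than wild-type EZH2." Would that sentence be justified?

The H3K27me3 on my day 14 blot is either left over from before editing or newly made. K562 cells divide roughly daily, so even allowing several days for EZH2 to disappear and some slowing of growth, five or more doublings would dilute the old mark to a few percent. Carryover cannot explain a large gap.

New mark could come from EZH1 or from cells that escaped knockout. Both also contribute to the empty-vector baseline, and the control-guide arm shows how far that baseline has fallen. If escapers outgrew poorly rescued cells, they would raise the signal in the weak arms, narrowing the raw gap from wild type. A variant might also interfere with residual PRC2, but that would still be a case of supporting less H3K27me3.

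Could the variants simply supply less enzyme? The guide might cut an unprotected transgene, or expression might drift after sorting, so matched fluorescence on day 7 would not be enough alone. However, I am measuring EZH2 itself at harvest, and the sentence is conditional on normal variant expression and successful wild-type rescue. The empty-vector lane shows how much endogenous protein could be contributing to that band.

Once made, a variant might assemble poorly into PRC2, miss chromatin, respond weakly to allosteric activation or stall at H3K27me2. These are different explanations for less cellular H3K27me3, and the sentence claims none of them in particular. Mark that merely moved to other loci would still be counted on the western.

At the readout, total H3 accounts for histone recovery and loading. Scaling from 0% to 100% could magnify noise if the two anchors were close, but clear restoration by wild type rules that out. Zero means no gain over empty vector, and I am not claiming that the mark is absent. A large deficit repeated in three independent replicates is enough for this pilot's decision.

If the results come out as described, the sentence is justified as written, and I would go ahead as planned.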